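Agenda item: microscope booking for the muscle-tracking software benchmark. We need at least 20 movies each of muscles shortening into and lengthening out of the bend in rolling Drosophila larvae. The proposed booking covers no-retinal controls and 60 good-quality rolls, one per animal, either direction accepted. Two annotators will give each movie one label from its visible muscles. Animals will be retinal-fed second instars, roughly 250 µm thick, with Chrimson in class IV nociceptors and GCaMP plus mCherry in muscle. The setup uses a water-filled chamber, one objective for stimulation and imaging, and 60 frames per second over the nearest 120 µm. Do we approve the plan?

A larva settles in the chamber, receives the light, curls into a C and begins turning about its long axis. The bend stays roughly parallel to the floor while the body wall rotates through it. Each muscle therefore shortens as it travels from the convex edge to the concave edge, then lengthens on the return, making one passage across the top of the animal and the other underneath.

Retinal feeding and the no-retinal controls cover whether Chrimson drives the response. The mCherry keeps relaxed muscles visible when GCaMP is dim, and 60 frames per second should give tens of frames per revolution. Depth matters more. The nearest 120 µm is about half the animal, so a muscle is seen during only one of its two passages. One label per movie is thus reasonable, but the quota depends on which passage faces the objective.

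If that were a coin toss, 60 movies would supply at least 20 of each about 99 percent of the time. Accepting either direction appears to provide the toss. Yet a larva rolling toward its concave side carries its upper muscles into the bend and its lower muscles out. If it bends the other way and again rolls toward the concave side, both bend and rotation reverse, and the upper muscles still shorten. Leftward and rightward rolls can be mirror images with the same label.

Both labels become common only if animals often reverse rotation relative to their bend. A stereotyped escape movement, with the floor and light always on fixed sides, gives no assurance of that, although slipping in water may loosen the coupling. The risk is 60 excellent movies of nearly one class, which a second annotator cannot remedy.

Hold the full booking and first label about a dozen rolls on this setup, including both directions. If the labels are reasonably mixed, proceed, sizing the booking to the rarer class. If one dominates, arrange to image half the animals from the opposite face, keeping the stimulation side unchanged.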